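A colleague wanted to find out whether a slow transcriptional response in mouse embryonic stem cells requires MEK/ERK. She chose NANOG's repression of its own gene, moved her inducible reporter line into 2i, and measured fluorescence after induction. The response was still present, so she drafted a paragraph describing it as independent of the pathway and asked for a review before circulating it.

The customary test is to see whether a response survives 2i, but this assumes that 2i keeps ERK off. Suppression is complete for only the first 4 hours or so. With CHIR99021 in the medium, phosphorylated ERK (pERK) climbs back from roughly 8 hours after feeding despite 1 µM PD0325901, including in uninduced cultures. A slow response has ample time to use it.

The essential revision is to test PD alone in serum/LIF. This keeps pERK suppressed for a full day and removes Nanog autorepression, although the same response continues in 2i. She should proceed as follows.

1. Establish serum/LIF cultures with no inhibitor, 1 µM PD, 3 µM CHIR, and the combination. Retain serum-free 2i if it is her standard, and allow at least two passages.
2. Measure pERK and total ERK about 1, 4, 8, 12, 16, and 24 hours after feeding, continuing for longer assays. Run PD and 2i on a single blot. If the signal returns, vary each dose separately until suppression holds.
3. Compare induced with uninduced cells within each medium, starting at 18 hours for tamoxifen or 48 hours for doxycycline. Report 1 − (induced/uninduced) from background-subtracted medians of at least three biological replicates.
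4. Verify induction in all media, because poorly inducing clones and Nanog-low cells can mimic a blocked response.
5. Conclude dependence if repression is absent during sustained suppression and present where pERK recovers. Confirm this without CHIR, using 2 µM SU5402 or deletion of Fgf4 or Fgfr2. Her original claim stands only if repression withstands suppression documented from start to finish.

These timings reflect one cell background, and other laboratories do not all agree, which makes her own time course necessary. Residual ERK is also the inferred, rather than proven, cause of repression in 2i. Adding an ERK inhibitor while retaining CHIR would test that link.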